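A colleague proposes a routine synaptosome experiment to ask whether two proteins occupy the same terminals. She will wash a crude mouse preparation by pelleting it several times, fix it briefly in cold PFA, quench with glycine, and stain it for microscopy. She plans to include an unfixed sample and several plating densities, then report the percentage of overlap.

Gentle PFA fixation with these two controls is a natural choice, but it can still pass off clumps as colocalization. PFA clumps crude mouse synaptosomes despite the cold, the short exposure and the quench. Ethylene glycol bis(succinimidyl succinate), or EGS, leaves no additional clumps to be seen. Since the support is images without numbers, she should view both beside her unfixed sample at equal density.

I recommend a 10-minute fixation in PBS containing 2–2.5 mM EGS, then 30 minutes at 4°C in 50 mM glycine, pH 7.0, and an hour on positively charged glass.

Her repeated washes also need attention. Synaptosomes aggregate before any fixative is added, and pelleting and waiting make it worse. Her unfixed sample shares those aggregates, while her plating series tests only for accidental neighbors. She should drop every dispensable spin, combine two separately dyed aliquots before processing, and count particles bearing both dyes. If she finds them, she should streamline the preparation further and repeat that count before reporting any overlap.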